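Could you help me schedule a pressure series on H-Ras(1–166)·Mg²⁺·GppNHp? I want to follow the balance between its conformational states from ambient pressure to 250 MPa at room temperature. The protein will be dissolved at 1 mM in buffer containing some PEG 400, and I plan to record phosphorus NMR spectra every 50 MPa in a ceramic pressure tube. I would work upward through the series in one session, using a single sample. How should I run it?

The usual approach is to raise the pressure, let the sample settle and measure. Its weakness appears with certain crystals, whose response depends on their pressure history. Trigonal crystals of this Ras complex in concentrated PEG lose diffraction when compressed continuously past 300 MPa, yet diffract well at higher pressures after a night at about 200 MPa. Your protein is dissolved, however. It has no lattice to lose, so normal equilibration is all it needs.

1. Confirm that the tube and fittings are rated for 250 MPa. Choose a buffer whose pH changes little with pressure, and avoid phosphate, which would also add a signal of its own.

2. Let the temperature stabilize and record a reference spectrum at ambient pressure. Use a recycle delay long enough for the peak areas to represent populations.

3. Raise the pressure by 50 MPa. Wait until the gauge is steady and the heat of compression has dissipated, then check the tuning and shims.

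4. Acquire the spectrum in two consecutive blocks. If they agree within the noise, add them together. If they differ, allow more settling time and repeat the measurement.

5. Continue in the same way to 250 MPa, keeping the acquisition settings constant.

6. Release the pressure gradually and repeat the ambient spectrum. It should match the reference. If it does not, check for aggregation or nucleotide breakdown before interpreting the series.

7. Fit the peaks belonging to each state and plot their area ratio against pressure.

Estimate the length of the session from the number of scans needed at each pressure, with ordinary settling time added. Book that much spectrometer time and run the ascending series on one sample, as you proposed.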